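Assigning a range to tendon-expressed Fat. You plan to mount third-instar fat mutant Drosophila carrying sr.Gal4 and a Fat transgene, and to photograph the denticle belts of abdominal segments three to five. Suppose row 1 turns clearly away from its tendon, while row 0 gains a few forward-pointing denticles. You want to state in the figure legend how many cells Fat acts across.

The natural first move is to compare with driver-only mutants and take the farthest changed row, giving two cells. Unfortunately, that rule also gives two cells in larvae lacking Dachsous, where Fat has no partner to bind. Their distant rows shift weakly although adjacent rows respond slightly at most.

The likely cause is a nonspecific effect independent of binding. Stock background, sampling noise or misassigned rows could also produce such shifts and conceal a weak relay. Resolve the reading as follows.

1. Run dachsous mutants with and without the same Fat transgene beside your two fat mutant groups, keeping the driver in all four. This addition matters most. Use matched backgrounds, preferably siblings, and keep both baselines, because the mutants begin with different polarity patterns.

2. Trace cell boundaries to place the irregular rows. Treat rows 1, 2, 4 and 5 as adjacent, rows 0 and 6 as two cells away, and row 3, between the tendons, as ambiguous.

3. Conceal genotypes and calculate (A − P)/N for each row of each larva. A and P count anterior-pointing and posterior-pointing denticles, and N counts all of them, sideways ones too. Start with five larvae per genotype, accepting that weak relay may be missed.

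4. Confirm that Fat produces no clear repolarisation of adjacent rows in the dachsous mutants. Then read row 0 against row 1, and row 6 against row 5.

5. Try quantifying the excess as (experiment − its baseline) − (control − its baseline), with a confidence interval across larvae. The calculation assumes that nonspecific effects are similar and additive in the two mutants. Accept only excess in the direction the intervening row turns, here forward for row 0.

In the legend, give the unbroken run of cells responding clearly more than the control. With row 0 shifting about equally in both mutants, write one cell.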